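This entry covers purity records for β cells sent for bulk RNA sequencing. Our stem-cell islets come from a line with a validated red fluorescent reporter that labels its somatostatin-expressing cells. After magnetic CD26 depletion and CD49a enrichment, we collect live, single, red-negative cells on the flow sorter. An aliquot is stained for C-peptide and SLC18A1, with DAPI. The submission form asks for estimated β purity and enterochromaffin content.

Marking down these samples for hidden δ cells would misstate their composition. That concern arises when the CD49a eluate is used directly, because δ cells can accompany β cells and go unidentified without a somatostatin stain. Reports of this vary, so anyone using beads alone should check by pairing C-peptide with somatostatin. Our red-negative gate has already removed those cells, and the usual panel stands.

1. Seed the aliquot at low density, so that each signal can be assigned to one cell.
2. Score several hundred cells for C-peptide and SLC18A1, because small counts give unstable percentages.
3. Divide by all DAPI-positive cells, since omitting unstained cells inflates purity.
4. Enter the C-peptide-only fraction as estimated β purity and the SLC18A1-only fraction as enterochromaffin content. List the remaining cells separately, because this panel does not settle their identity.
5. Attach a 95% margin of 1.96 × √(p(1−p)/n), for fraction p and n cells, to show the counting precision. Then submit the RNA as usual.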